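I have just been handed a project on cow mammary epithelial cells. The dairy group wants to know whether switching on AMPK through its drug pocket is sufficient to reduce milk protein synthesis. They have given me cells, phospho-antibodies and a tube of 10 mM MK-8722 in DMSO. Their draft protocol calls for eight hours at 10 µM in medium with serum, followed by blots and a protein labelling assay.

Their claim concerns how AMPK gets switched on, so I need to settle the dose first. At 10 µM this drug can hamper mitochondria, and even a few micromolar can bring in AMP sensing. I could end up crediting the pocket with the effects of an energy shortage. Deleting AMPK would not resolve that, because the drug and AMP work through the same kinase.

First, I will treat these cells for the full eight hours, in their usual serum, with 0.1, 0.3, 1, 3 and 10 µM. Every well gets 0.1% DMSO, including a vehicle control and a phenformin control for energy stress. I won't use a purified-enzyme EC50 as my guide, since those can vary a hundredfold or more between assays.

Next, I will blot phospho-ACC, phospho-raptor and phospho-Thr172. I want the least drug that gives strong substrate signals while Thr172 still resembles vehicle. That is the key decision, and the labelling assay will use that dose.

If cells are too scarce for a series, I will use 1 µM, diluting the stock tenfold in DMSO and then 1:1,000 into medium. I won't go back up to 10 µM on a guess about serum binding.

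A darker Thr172 band would make me suspicious, but binding can also protect the site from phosphatases. The cleanest check would compare cells expressing wild-type γ1 with cells expressing AMP-insensitive R299G. Direct effects should survive in the mutant, while AMP-driven ones should shrink. More practically, I can measure oxygen consumption or calculate energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK may buffer ATP and conceal mild stress, and living cells can still have struggling mitochondria, so I favour the oxygen measurement.

Finally, the 1 µM guide rests on brief exposures in a few other cell types, with sparse, serum-free respiration data. My window may differ, and I will follow my own titration.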